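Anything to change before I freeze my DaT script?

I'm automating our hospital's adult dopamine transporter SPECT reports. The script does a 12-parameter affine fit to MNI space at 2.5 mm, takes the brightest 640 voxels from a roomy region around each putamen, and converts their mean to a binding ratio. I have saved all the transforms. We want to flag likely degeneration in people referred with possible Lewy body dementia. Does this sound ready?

**Best answer:** Let that 640 vary by patient. Striatal volume goes roughly as intracranial volume^0.4, so stretching a small head to fit the template makes its striatum too big. Your 640 voxels then cover just the brightest center, and the inflated ratio can conceal degeneration.

Use **N = round(640 × DET^0.6)** per side, where DET is the absolute determinant of the native-to-template affine's 3×3 block, in millimeters. Smaller heads must get larger values. Then rebuild your normal limits, because normal ratios will drop by about a tenth. In your normal scans, the ratio's dependence on DET should weaken without disappearing.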